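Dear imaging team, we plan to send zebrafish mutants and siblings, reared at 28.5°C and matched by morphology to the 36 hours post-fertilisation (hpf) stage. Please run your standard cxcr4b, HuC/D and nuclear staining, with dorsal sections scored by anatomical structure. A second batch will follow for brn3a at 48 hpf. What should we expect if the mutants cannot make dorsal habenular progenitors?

Slow development might ordinarily explain a missing signal, but your embryos will be matched by stage.

Using a marker to stand for a population can mislead when other positive cells get pooled with it. In inflamed mouse skin, cells that probably have a different origin carry macrophage markers and swell the macrophage count. Likewise, paired cxcr4b patches at 28 hpf are mainly pineal neurons and can hide habenular loss.

At your stage, however, habenular expression is robust, and scoring by structure keeps the pineal separate. We'll run the job as requested. Expect habenular cxcr4b in essentially all siblings at 36 hpf and, if you're right, little or none in mutants, followed by missing habenular brn3a at 48 hpf.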